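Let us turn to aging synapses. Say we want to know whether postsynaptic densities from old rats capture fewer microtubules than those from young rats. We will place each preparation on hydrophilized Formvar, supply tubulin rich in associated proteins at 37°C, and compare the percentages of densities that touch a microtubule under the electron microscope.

Those contacts can arise in two ways. A density may hold a microtubule, or the film may hold one beside it. Formvar does that even after a quick block on ice.

So follow cold serum and albumin with fifteen minutes in 10% goat serum plus protease inhibitors. We default to 37°C, though ice might do equally well. Some sticking persists, which makes your key control similarly sized latex beads, blocked identically. Run them beside both age groups, and credit a group with capture only when it clearly beats its beads.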